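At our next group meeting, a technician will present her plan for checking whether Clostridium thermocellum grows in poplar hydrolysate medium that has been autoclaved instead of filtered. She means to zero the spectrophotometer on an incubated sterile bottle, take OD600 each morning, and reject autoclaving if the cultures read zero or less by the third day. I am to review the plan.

Each reading sums turbidity and dissolved color, and this bacterium can fade poplar medium to below its blank. The evidence is only negative readings and fading seen by eye, but her rule risks rejecting growing cultures. For flat traces, she should promptly compare culture and blank supernatants against water, excluding air. For paler supernatants or negative traces, she should try whole-sample minus own-supernatant OD600 from time zero, treating the blank likewise. That correction is untested here and includes precipitate. She should accept autoclaving on a strong ordinary rise, or a corrected rise confirmed by cell counts.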